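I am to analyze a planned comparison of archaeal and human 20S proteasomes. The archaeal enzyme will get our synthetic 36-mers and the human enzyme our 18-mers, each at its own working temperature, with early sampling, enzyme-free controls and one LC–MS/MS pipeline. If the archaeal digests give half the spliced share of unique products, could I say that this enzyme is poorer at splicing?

The input changes along with the thing being compared. Whenever a score also depends on such a passenger variable, its effect gets assigned to the headline one. I remember that slowly growing yeast seem to rush into division when judged by volume gained, although their timing is normal.

My passenger is length. For constitutive proteasome, products with an original substrate end run about half spliced and internal ones roughly 13%, so extra interior tends to lower the share despite adding pairings. I can only suspect this of the archaeal enzyme, but it could produce the whole gap, and I would be reporting our choice of peptides as evolution.

I will ask for both enzymes to digest both sets, then compare terminal with terminal and internal with internal. If ends explain the gap, it should largely vanish. Our controls will miss false splices cut from synthesis impurities, so I will also screen the undigested peptides, discard products whose junctions match faulty precursors, and check decisive products on independently made substrate.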